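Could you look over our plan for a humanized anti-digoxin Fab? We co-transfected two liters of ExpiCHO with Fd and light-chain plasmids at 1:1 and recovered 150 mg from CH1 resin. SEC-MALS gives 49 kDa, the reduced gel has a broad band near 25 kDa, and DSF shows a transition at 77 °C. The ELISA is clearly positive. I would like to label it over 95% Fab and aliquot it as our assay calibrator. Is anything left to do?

Hold off on the label, because none of those results measures which chains are paired. BiP usually keeps unpartnered heavy chain inside the cell, but some humanized Fd chains pair with themselves and are secreted even alongside light chain. That disulfide-linked homodimer would match your capture, mass, gel and melting data. It probably would not bind digoxin, yet the real Fab in a mixture would still give a positive ELISA. Here is what I would do.

1. Start with the decisive measurement, non-reduced intact LC-MS. Calculate Fd–light, Fd–Fd and light–light masses from your sequences, take off 2 Da for each disulfide, and allow for modifications such as pyroglutamate. Search for all three.

2. In parallel, transfect Fd alone and purify it the same way. Plenty of clean dimer, meaning tens of milligrams per liter or more, suggests a susceptible sequence and gives you a standard. That yield guide comes from full-length chains, and the control does not measure your current lot.

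3. Quantify any dimer by resolving the reduced chains and measuring their molar Fd:light ratio, R, with calibrated responses. Provided the lot holds only Fab and Fd dimer, the dimer fraction is (R−1)/(R+1). Your 95% claim requires R below about 1.1, so calibration matters.

4. If you find dimer, transfect again with extra light-chain plasmid. Fivefold excess is a reasonable first try. A light-chain affinity column ought to clean up this lot, though that rests on reasoning alone. If necessary, mutating interface residues in heavy-chain CDR2 or CDR3 can cut dimer by roughly an order of magnitude while retaining binding.

5. Repeat intact mass and binding after every change.

Your sequence may well be unaffected, but CDR3 length or charge cannot tell you so. For now, record the lot as consistent with Fab, Fd homodimer or a mixture.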